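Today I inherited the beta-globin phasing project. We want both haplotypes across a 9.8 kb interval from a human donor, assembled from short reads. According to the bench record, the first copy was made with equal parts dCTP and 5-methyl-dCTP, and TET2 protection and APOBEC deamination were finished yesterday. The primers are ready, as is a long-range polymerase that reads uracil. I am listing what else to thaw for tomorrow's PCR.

The 5-methyl-dCTP has to come out again. Its marking job is done, but leaving it out now could cost me the entire long product. Converted DNA near 10 kb sometimes amplifies efficiently only when it is included, for reasons nobody has established. It still goes in opposite G, so nothing gets rewritten. After checking that our polymerase accepts it, I will split the 200 µM cytosine nucleotide pool equally between methylated and unmethylated forms, with the other three at 200 µM apiece. That ratio is provisional, so I will judge the yield against a standard-dNTP reaction.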